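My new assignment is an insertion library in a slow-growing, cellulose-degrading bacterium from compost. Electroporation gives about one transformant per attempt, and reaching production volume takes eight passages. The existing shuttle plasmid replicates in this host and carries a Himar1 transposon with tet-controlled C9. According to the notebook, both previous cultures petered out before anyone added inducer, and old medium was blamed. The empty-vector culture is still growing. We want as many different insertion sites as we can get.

Fresh medium is unlikely to fix this, since the empty vector is doing fine. I suspect that C9 leaks, cutting the transposon out of its plasmid or inserting it into essential genes. That is an inference, but even modest losses would matter over eight passages. I can compensate for a slower enzyme with more cells, provided I have a living culture.

First, and most importantly, I'll change the enzyme. C9 carries Q131R and E137K, so I'll restore glutamine 131 and keep E137K. In E. coli, that still gives around 20 times wild-type activity. I'll hold the weaker Q131R-only and wild-type versions in reserve.

Second, I'll keep the tet promoter and add a theophylline riboswitch, accepting lower induced expression for a quieter background. This pairing with E137K survives passage and makes insertions in Chlamydia. It hasn't been shown to saturate a genome there, and I must check it in my organism.

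Third, I'll run at least eight uninduced passages under selection, alongside empty vector and plasmids carrying only the transposon or only the transposase. If those thrive while the full construct fades, I'll reduce activity or translation again.

Fourth, I'll compare no inducer, each inducer alone, and both together. I can't assume theophylline raises expression, since the riboswitch might simply dampen translation.

Fifth, I'll expand independent transformants and sequence induced and uninduced portions of each. My measure will be distinct transposon-chromosome junctions. Retained plasmid could account for nearly all transposon reads, so I'll budget for enrichment or extra depth. If one insertion keeps appearing, comparing transformants will help me distinguish a hotspot from a clone that arose before induction.

Finally, I'll pool independent inductions until neither more cultures nor deeper sequencing adds many sites. Only then will I call the library finished.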